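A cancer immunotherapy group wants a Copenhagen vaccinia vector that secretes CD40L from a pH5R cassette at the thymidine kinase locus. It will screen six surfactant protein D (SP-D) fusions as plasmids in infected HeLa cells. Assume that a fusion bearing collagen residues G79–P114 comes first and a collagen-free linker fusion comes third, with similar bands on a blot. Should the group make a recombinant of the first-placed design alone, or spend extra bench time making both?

**1. Which option is better, and why?**

The group should make both. In this system the order reverses: viruses carrying the twelve-repeat G79–P114 segment yield less protein, so their supernatants are much less active than that of the linker virus. Making only the first-placed design would leave the group with the weaker vector.

**2. Why don't the similar bands settle the matter?**

They show expression from plasmids, in cells that all received the same virus. They say nothing certain about output from separate recombinants. Collagen domains may be made poorly when expression is confined to viral factories, or the collagen viruses may grow or spread less well, but neither explanation is established.

**3. How should the final choice be made?**

The second virus should encode a signal peptide, human SP-D A21–S45 and D223–E252, a twelve-residue glycine-serine linker and the CD40L ectodomain, in that order. Apply each virus to identically seeded HeLa cells at a multiplicity of 0.1. Two days later, measure supernatant activity and immunoblot the secreted protein. Select the recombinant that delivers more activity.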